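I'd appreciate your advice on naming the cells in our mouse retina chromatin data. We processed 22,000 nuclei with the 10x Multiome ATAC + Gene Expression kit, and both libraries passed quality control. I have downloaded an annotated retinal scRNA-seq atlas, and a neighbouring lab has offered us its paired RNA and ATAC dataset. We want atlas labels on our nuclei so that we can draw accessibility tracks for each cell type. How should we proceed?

Ordinary RNA label transfer will do this. If your nuclei had only ATAC measurements, you would need paired data as a bridge, and I would suggest gene activity scores because sparse peaks can make poorer predictors. Your kit, however, measured expression in every nucleus you want to label. Peak sparsity never enters the classification, and you do not need your neighbours' dataset.

1. Retain barcodes that pass both RNA and ATAC filters, and remove doublets.
2. Normalize your RNA counts and the atlas consistently, and select variable genes that they share.
3. Run FindTransferAnchors and TransferData in Seurat, with your measured RNA as the query.
4. Review prediction scores and known retinal markers. Nuclear and whole-cell expression differ somewhat, so leave doubtful nuclei unassigned.
5. Copy each label to the ATAC profile of the same nucleus.
6. Pool fragments by label, call peaks and export depth-normalized tracks.

As a last check, make sure each track shows open chromatin around that type's marker genes, such as Rho in rods.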